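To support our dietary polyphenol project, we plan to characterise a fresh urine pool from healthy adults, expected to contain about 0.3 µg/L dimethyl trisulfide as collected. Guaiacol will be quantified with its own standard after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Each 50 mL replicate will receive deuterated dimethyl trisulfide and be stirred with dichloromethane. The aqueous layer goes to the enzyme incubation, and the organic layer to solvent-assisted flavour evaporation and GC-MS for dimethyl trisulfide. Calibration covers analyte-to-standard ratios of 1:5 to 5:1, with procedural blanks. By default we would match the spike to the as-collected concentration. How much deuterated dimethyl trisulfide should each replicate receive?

A 50 mL replicate at 0.3 µg/L contains 15 ng of dimethyl trisulfide. A matching spike would keep the ratio within calibration for 3 to 75 ng of analyte, equivalent to 0.06 to 1.5 µg/L. The question is whether any step could push the amount reaching the instrument outside that window.

The strongest candidate is the enzyme treatment. Helix pomatia preparations are crude mixtures with side activities, and fifteen hours of warm incubation could generate sulfur volatiles from urinary precursors. If the trisulfide were extracted afterwards, the as-collected concentration might be a poor guide. Here, however, the dichloromethane is separated first, and only the aqueous layer meets the enzyme. Anything formed during incubation cannot reach the extract being measured.

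Dichloromethane also removes free guaiacol, so the aqueous result will mainly represent conjugates unless that loss is accounted for. This affects how guaiacol is described, but has no bearing on the trisulfide spike. Any trisulfide introduced by solvent or glassware would appear in the procedural blanks.

Incomplete extraction and losses during evaporation affect the analyte and its deuterated analogue almost equally, and the standard is present from the start, so their ratio is preserved. Methyl deuteriums do not exchange appreciably under these conditions. Trisulfides can form or rearrange with heat or reactive thiols, but fresh urine, mild extraction and low-temperature distillation give little reason to expect anything approaching a fivefold change. A small unlabelled impurity in the standard would be negligible at a 1:1 ratio, and would matter more with a larger spike.

Finally, the expected concentration is only an estimate, but pooling dampens individual dietary variation, and a matched spike leaves fivefold room in either direction. Raising it would give up margin at the low end to guard against formation in a layer that has already been removed.

There is little risk of leaving the calibrated range, so each replicate should receive the default 15 ng of deuterated dimethyl trisulfide.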